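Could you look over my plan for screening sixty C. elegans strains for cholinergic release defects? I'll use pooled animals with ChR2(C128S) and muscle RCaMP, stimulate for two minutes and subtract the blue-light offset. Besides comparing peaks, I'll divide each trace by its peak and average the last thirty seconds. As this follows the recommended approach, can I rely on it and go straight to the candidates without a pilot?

Most people would start with that late average, and it is a sensible first try, but it needs validating. Loading and priming mutants can peak normally, so your screen may depend on resolving their earlier decline. Run *unc-17(e113)* against two wild-type pools, three times, at standard and dimmer light. If its decline stays within wild-type scatter, decline cannot score it. If it separates, confirm your 90–120 second average on fresh controls. Then screen, labelling negatives "no defect detected", since the priming mutant *unc-18(e234)* has no early decline.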